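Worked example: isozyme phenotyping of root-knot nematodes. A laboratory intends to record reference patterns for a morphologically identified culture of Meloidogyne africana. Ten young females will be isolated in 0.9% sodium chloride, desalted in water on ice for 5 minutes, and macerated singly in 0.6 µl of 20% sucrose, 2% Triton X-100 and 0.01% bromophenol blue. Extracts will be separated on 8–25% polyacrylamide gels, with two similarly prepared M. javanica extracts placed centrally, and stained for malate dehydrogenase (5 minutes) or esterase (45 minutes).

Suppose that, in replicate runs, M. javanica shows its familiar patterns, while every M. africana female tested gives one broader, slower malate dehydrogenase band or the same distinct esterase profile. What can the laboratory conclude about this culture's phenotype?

The natural reading is that the culture has a consistent isozyme phenotype that differs from that of M. javanica for both enzymes.

The breadth of the malate dehydrogenase band deserves a moment's thought, because residual salt, degraded extract or a poor run can all smear a band. For such a fault to explain this result, however, it would have to affect every M. africana female, in every run, while sparing the M. javanica extracts prepared in the same way and separated on the same gels. Those controls give their familiar patterns, which shows that extraction, separation and staining are working. Their central position does not rescue the objection, since edge distortion would vary from lane to lane, whereas the test band is alike throughout. Accidents in macerating single females would likewise vary between individuals, and would hardly produce the same slower band each time.

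The straightforward reading holds. The laboratory can record a single broad malate dehydrogenase band, migrating more slowly than that of M. javanica, together with the distinct esterase profile, as the reference phenotype of this M. africana culture. It should photograph the gels and express each band's mobility relative to the M. javanica standard. The agreement among females is consistent with a pure culture, and the two patterns together provide a practical means of distinguishing it from M. javanica and comparing it with other isolates.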